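Polymer particles about 30 µm across can hide in a pourable cellulose solution. When water precipitates the cellulose, they are trapped and survive washing. Infrared analysis then counts them as polymer chemically grafted to cellulose. In general, materials that separate out together need not be attached to each other.

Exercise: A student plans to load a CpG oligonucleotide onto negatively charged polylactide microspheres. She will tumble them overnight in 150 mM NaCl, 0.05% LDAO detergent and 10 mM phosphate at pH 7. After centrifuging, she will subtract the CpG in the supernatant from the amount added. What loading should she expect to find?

Solution: Her subtraction assigns everything that sediments to the carrier, so anything independently insoluble inflates it. The microspheres correspond to the cellulose, and any precipitated CpG to the loose particles. Charge repulsion should keep true loading low, but calculated loading may be appreciable. Whereas the cellulose contaminant can be removed beforehand, this one could form during incubation and needs preventing.

LDAO at 0.05% can strip unbound CpG from physiological saline at pH 7, apparently by precipitation, even when nothing shows. That is the first suspect when negative aluminum adjuvants seem to bind CpG. Its role with microspheres needs checking, especially as laboratories disagree about the effect. She should process two microsphere-free samples, with and without LDAO, since the first alone could conceal the loss. If detergent lowers supernatant absorbance at 260 nm, she should reduce it until recovery is complete before quoting any loading.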